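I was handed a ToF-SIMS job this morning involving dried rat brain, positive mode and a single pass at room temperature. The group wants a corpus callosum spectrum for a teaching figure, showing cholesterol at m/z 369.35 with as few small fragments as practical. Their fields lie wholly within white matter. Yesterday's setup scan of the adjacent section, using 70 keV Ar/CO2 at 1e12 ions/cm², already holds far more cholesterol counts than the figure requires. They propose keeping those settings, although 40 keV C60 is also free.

A peak builds up when impacts eject material, some of that material becomes charged, and the ions survive to reach the detector. A soft impact helps survival, but it may eject or ionise less. The cleanest spectrum therefore need not have the tallest cholesterol peak.

When would that change my choice? It would if I were short of counts, especially in a single-pass map that included grey matter. Ar/CO2 generally gives less m/z 369 from dried brain than 40 keV C60, and either can leave grey matter almost empty. For that job I would start with water clusters and confirm on spare tissue.

These fields, though, are all white matter, and the adjacent section has already supplied ample signal with the proposed beam and dose. There is no shortage to fix. The group wants little fragmentation, which is what Ar/CO2 offers, and C60 would add the very fragments they hope to avoid. I will keep their settings.

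First, I will load the section and locate the corpus callosum with the optical camera, so that I spend no dose searching for it.

Second, I will restore yesterday's cluster size and focus, measure the beam current, and set the acquisition time to deliver 1e12 ions/cm². For singly charged clusters, the time is dose × area × elementary charge / current.

Third, I will acquire one pass on each of about five fresh fields, staying inside the tract.

Fourth, I will calibrate the mass scale, confirm the peak at m/z 369.35, and make sure that it is not saturating the detector. If the fields agree, I will average their spectra.

Finally, I will label the peak as [M+H−H2O]+ and put the beam, dose, polarity and region in the caption. The figure can then go to the group without any change of source.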